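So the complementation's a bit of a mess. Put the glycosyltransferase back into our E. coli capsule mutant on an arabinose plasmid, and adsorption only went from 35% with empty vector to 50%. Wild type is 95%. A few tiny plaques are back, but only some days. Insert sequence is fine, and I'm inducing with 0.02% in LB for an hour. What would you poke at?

My best bet is that the cells haven't rebuilt enough capsule. An hour is short, and if your strain metabolises arabinose, 0.02% won't last. If there's none in the overlay, expression also fades as the lawn grows, which would explain the tiny, erratic plaques. Grow the overnight with 0.2% arabinose, subculture into the same for three to four generations, and put it in both top and bottom agar. Keep selection on, leave out glucose, and harvest at the same OD each time. Use 37°C if that's where the wild type works.

Next I'd suspect polarity, since capsule genes sit in long operons and your mutation may have reduced downstream expression. If a resistance cassette is still there, remove it to leave an in-frame deletion, or supply the downstream genes too. Third is the wrong amount of enzyme. Check that the construct has a properly spaced ribosome binding site, since some pBAD vectors, including pBAD18 and pBAD33, don't supply one. Too much enzyme can also cause trouble, so back off if induction slows growth.

To separate these, try 0, 0.002, 0.02 and 0.2% throughout growth, and measure adsorption and capsule on an alcian blue gel from the same cultures. Include wild type and mutant with empty vector, plus wild type with your construct. Recovery with increasing arabinose points to induction, while worsening wild-type adsorption points to overexpression. A low plateau suggests polarity or poor translation, and RT-qPCR of a downstream gene will help distinguish them. India ink is worth a look too, because low arabinose can give a mixture of fully induced and uninduced cells.

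The 35% baseline needn't mean a second receptor, since some capsule mutants retain large polysaccharide that may bind phage without allowing plaques. That varies by strain and may not apply to your E. coli, so check high in the mutant's empty vector lane, and compare adsorption on a different capsule mutant if there's material there.

I wouldn't count 35% versus 50% as rescue until it holds across three independent cultures with a cell-free control. If nothing improves it, try a low-copy plasmid with the native operon promoter, then sequence or remake the mutant, since blocked capsule synthesis can select for secondary mutations that shut the pathway down.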